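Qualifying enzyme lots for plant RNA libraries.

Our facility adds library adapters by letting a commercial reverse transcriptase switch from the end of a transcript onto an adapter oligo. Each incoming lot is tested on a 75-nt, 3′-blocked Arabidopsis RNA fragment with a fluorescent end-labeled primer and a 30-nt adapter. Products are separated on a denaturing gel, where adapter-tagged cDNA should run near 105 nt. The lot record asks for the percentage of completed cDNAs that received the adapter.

1. Include no-adapter and primer-plus-adapter lanes, and check annealing on a native gel. A 105-nt product need not carry adapter, because an enzyme may jump into another blocked RNA, and free primer may start at template ends.
2. Measure the completed, unswitched signal U, including short non-templated tails, and the intensity I of each longer region. Skip length normalization, since every molecule has one dye.
3. Excise and sequence each longer region without priming on the test adapter. This is the decisive step, and adapter-dependent PCR would hide the untagged molecules.
4. Out of all reads per region, record the fraction c starting with a properly primed, full RNA copy, and the fraction a where that copy runs on into adapter. Only the latter represents successful tagging.
5. Enter 100 × Σ(I × a) / [U + Σ(I × c)]. Without reads, mark the longer-product fraction as an upper bound, since it could flatter a poor lot.
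6. Compare the inferred side products with the no-adapter lane, because the formula is unvalidated and the evidence comes from one group II intron enzyme. If both checks show negligible side products, the gel suffices under those conditions.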